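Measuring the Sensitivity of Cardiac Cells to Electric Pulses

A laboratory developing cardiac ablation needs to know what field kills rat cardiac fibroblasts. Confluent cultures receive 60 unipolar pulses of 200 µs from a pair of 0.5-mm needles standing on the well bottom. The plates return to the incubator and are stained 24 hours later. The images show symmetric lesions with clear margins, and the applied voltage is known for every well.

It is tempting to simulate the field and read its value at these margins. However, a clear, symmetric margin can conceal two errors.

Lethal trains of unipolar pulses lasting about 100 µs or more can blanket a thin cathode with gas. Because bubbles insulate, they reroute current, and the simulation may fail at both electrodes. Voltage lost across the gas tends to raise the apparent threshold, but local errors have unknown size and direction. Affected experiments must be repeated.

Lesions can also contract by the next day as dead cells lift off and survivors move in. The field near a needle varies roughly inversely with radius, so contraction from 0.5 to 0.4 mm would add about 25% to the estimate. Staining within minutes has the opposite fault, because it counts cells that would reseal.

Use the following procedure.

1. **Enlarge the cathode.** Start with a 1.2-mm cathode and a 0.5-mm anode at a center spacing of 2.2 mm. Look for gas during the strongest train.
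2. Model the real electrodes, well, and liquid depth at 1 V. Extract the field per volt, e, about 5 µm above the floor.
3. Pulse in well-buffered medium, such as one containing 25 mM HEPES, at a voltage V that places the margin 0.3–1 mm from the electrode. Check heating with a thermochromic sheet beneath the tips.
4. **Stain with propidium after 2–4 hours.** Unfamiliar cells may die more slowly, so stain separate wells at intervals up to 24 hours and adopt the time of the largest lesion after resealing.
5. **Measure at the thin anode**, since cells may peel near the cathode. Take r from the anode center to the margin, at right angles to the line connecting the electrodes.
6. Compute the threshold as V × e(r).

The bubble remedy has only qualitative support, and experience differs among laboratories. Verify that changing the voltage moves the margin without changing the threshold. The result holds only for the pulse duration, number, and rate used, and requires separate validation in heart tissue.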